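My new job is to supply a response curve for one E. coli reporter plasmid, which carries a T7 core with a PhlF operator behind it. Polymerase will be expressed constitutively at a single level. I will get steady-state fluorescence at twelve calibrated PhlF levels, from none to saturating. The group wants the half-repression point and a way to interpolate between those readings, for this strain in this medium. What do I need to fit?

My first thought is the floor. Repressed T7 promoters in E. coli level off above background, and the excess grows with drive, x, the polymerase level divided by the core's activation constant. If I had to predict other cores, or induce polymerase along with repressor, I would need a term δx outside the binding fraction.

But I have one core and one polymerase level, so x never changes. Background plus δx is then just a number. A freely fitted constant floor gives exactly the same curve, and splitting it into two contributions would change neither the interpolation nor the midpoint. I don't need to know what causes it.

I can therefore write G = F + A/[1 + (R/K)^n], where R is PhlF level, F is the floor, A is the repressible amplitude, n is the steepness and K is the half-repression point. I'll let the data determine F instead of fixing it at the blank. I will fit this ordinary curve and report the values as belonging to this construct at this polymerase level.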